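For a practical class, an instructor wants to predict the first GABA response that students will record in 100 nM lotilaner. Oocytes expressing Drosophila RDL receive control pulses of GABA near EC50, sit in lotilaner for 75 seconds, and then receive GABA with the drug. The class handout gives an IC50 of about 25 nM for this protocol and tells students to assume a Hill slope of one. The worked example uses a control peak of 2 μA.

Start with the receptors' history when GABA arrives. Lotilaner can enlarge a first response when it reaches unexposed fly RDL together with low GABA, and an inhibition curve cannot predict that event. Here the cells have already spent 75 seconds in drug and are tested near EC50. Those are the conditions that the curve describes, so the ordinary calculation applies.

Let f be the fraction of control current remaining at drug concentration C. The Hill description sets the ratio of lost to remaining current as

(1 − f) / f = (C / IC50)^n.

Adding one to both sides and inverting gives

f = 1 / [1 + (C / IC50)^n].

With C = 100 nM, IC50 = 25 nM and n = 1, f is 1/5. The predicted peak is therefore about 0.4 μA, although its exact size depends on the assumed slope.

Students should draw an already inhibited response with no overshoot. They can then calculate 100 × test peak / control peak and compare it with the predicted 20%.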